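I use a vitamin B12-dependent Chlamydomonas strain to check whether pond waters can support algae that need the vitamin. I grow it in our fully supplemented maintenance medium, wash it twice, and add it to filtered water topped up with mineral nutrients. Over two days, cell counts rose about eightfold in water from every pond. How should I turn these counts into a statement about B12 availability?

First establish whose B12 the algae used. Washed cells retain the vitamin and use it catalytically. If they begin with eight times their minimum content, they can double log2(8), or three, times in water containing none.

The most useful change is to start with hungry cells. Run a B12 dilution series in defined medium, confirm dependence, and select a concentration that caps yield without reducing viability. Omitting B12 altogether will not give a usable culture. Raise your strain and a B12-independent relative at both this concentration and a generous one. Test each inoculum in pond water with and without added B12, working out that dose separately. Compute log2(final count/initial count), and keep counting beyond two days.

A stall confined to depleted dependent cells and relieved by B12 points to an inadequate pond supply. Growth matching the relative over many generations supports a usable supply. Failed rescue may mean starvation injury.

This reasoning is borrowed from limited bacterial evidence, so include B12-free medium to see how far each inoculum grows unaided.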